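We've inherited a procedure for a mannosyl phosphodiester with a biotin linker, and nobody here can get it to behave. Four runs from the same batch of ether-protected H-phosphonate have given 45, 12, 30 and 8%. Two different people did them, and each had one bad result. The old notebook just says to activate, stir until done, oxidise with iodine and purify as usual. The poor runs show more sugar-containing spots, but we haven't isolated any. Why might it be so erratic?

The likeliest culprit is "stir until done". Coupling in pyridine usually takes minutes, and the resulting neutral H-phosphonate diester is prone to anomeric cleavage, especially with ether protection. It can also decompose on a TLC plate, making a finished reaction look incomplete and encouraging you to wait longer. That would explain the extra sugar spots and why both people have had bad runs.

I'd address the possible causes in this order:

1. The time before oxidation varies. Couple at 0 °C for a timed 5 to 10 minutes, with the iodine solution already prepared.
2. The effective activator dose varies. Water consumes it, while excess causes side reactions, including acylation. Coevaporate both partners three times with dry pyridine, dissolve at about 0.1 M and add the activator last, typically 2 to 2.5 equivalents of freshly distilled pivaloyl chloride. Check that the biotin linker stays dissolved when cold.
3. Acid exposure varies during purification. Wash with triethylammonium bicarbonate, evaporate below 30 °C and run a short column the same day with 1% triethylamine.
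4. The oxidation varies. Use 1.5 equivalents of fresh iodine in 95:5 pyridine/water for 10 to 15 minutes, then quench with thiosulfate. Prolonged exposure risks biotin sulfoxide, which appears 16 mass units higher.

To test this quickly, run one small coupling and transfer portions into the oxidant at 2, 5, 15 and 60 minutes. Compare them by phosphorus NMR with an internal standard. Product that rises and then falls confirms the timing problem and gives you your stopping point. Persistent starting material suggests moisture or poor activator, while a clean crude with a low isolated yield implicates purification. Co-spot with the mannose hemiacetal too, as it is probably one of your unknowns.

Pyridine can also displace the activated phosphorus group from reactive sugars. Your mannose may not be susceptible, so check in positive mode for the glycosyl pyridinium cation, 62 above the hemiacetal's molecular weight. If proton NMR confirms a substantial amount, dry from toluene and use hindered 2,6-lutidine for both coupling and oxidation. Allow about a day at room temperature for coupling, following it by phosphorus NMR.

If the yield is still poor, switch to a phosphoramidite coupling with a protected amino linker, then deprotect and attach biotin last as its NHS ester.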